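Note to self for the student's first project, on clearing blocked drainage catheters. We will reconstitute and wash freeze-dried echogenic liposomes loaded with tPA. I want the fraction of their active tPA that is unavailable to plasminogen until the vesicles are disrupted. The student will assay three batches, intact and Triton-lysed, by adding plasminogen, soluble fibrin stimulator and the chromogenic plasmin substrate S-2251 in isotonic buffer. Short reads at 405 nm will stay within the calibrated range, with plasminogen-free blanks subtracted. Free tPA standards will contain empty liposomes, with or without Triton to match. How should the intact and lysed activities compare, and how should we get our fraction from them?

Absorbance at 405 nm records p-nitroaniline released by plasmin, which accumulates as tPA activates plasminogen. Early absorbance therefore rises roughly with time squared, and the slope against time squared measures tPA activity. Plasminogen cannot cross an intact bilayer, so intact samples report accessible activity and lysed samples report the total. After calibration, the lysed value should be at least as high as the intact one.

Other things could produce that difference. Echogenic liposomes scatter light, Triton clears them, and tPA can cleave a little S-2251 directly, but the corresponding plasminogen-free blanks contain all these contributions. Triton or lipid could also alter enzyme activity or stimulation by fibrin. The standards contain empty liposomes with and without Triton, so reading each sample against its matching curve accounts for those effects.

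Leakage during the assay would make sheltered tPA appear accessible, but isotonic buffer and short reads limit that risk. Enzyme released on reconstitution is largely washed away, and any remaining outside really is available to plasminogen. Conversely, a low intact signal could come from tPA held on the membrane in a position that prevents productive contact with plasminogen and fibrin. This would undermine a claim about encapsulation in the aqueous core. The quantity sought, however, is activity unavailable until disruption, and such enzyme belongs in it. Permanently inactivated tPA contributes to neither reading and is properly excluded.

For each batch, the blank-corrected slopes are converted to active tPA equivalents using the matching curves and corrected for any dilution, giving I for intact and L for lysed. The unavailable fraction is (L − I)/L. If I were 30% of L, for example, the fraction would be 0.70. The three batch fractions are then reported with their mean and spread.

With the controls already specified, there is little risk of an artefact materially distorting this fraction, and the assay can proceed as planned.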